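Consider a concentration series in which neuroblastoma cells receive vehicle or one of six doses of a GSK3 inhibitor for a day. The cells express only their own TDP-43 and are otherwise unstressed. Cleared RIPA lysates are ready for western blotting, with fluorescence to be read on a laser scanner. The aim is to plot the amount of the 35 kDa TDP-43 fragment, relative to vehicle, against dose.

A band's signal depends on both abundance and the antibody's sensitivity to that species: signal = sensitivity × amount + background + noise. After background subtraction, treated/vehicle cancels sensitivity only if both bands clearly exceed noise. Otherwise, even a fall of over half can disappear.

Neither immunogen overlap nor a bright full-length band establishes that sensitivity. Proteintech 10782-2-AP offers both, yet can miss the basal fragment. Therefore, start with Abcam ab57105. Because laboratories' experiences conflict, verify that its fragment band remains measurable in vehicle lysate diluted to well below half strength.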